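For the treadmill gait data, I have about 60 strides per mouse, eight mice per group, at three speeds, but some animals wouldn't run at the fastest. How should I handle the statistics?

Use a linear mixed model for each gait measure, keeping every mouse at whichever speeds it completed. Your sample size is eight mice per group, because strides from the same animal aren't independent. Ordinary repeated measures ANOVA would discard any mouse missing a speed.

I'd average the strides to one value per mouse per speed, treat speed as categorical, and fit y ~ group * speed + (1 | mouse) using lmerTest in R. Use Kenward-Roger degrees of freedom for this small sample, then get group differences at each speed from emmeans, with confidence intervals and Holm-adjusted p values. Averaging loses little with 60 strides each. If you prefer to model individual strides, add (1 | mouse:speed), or your p values may be much too small. Check residual plots, and log transform if the spread grows with the mean.

The refusals need the most care. The model assumes that missingness is explained by what you observed, such as group and gait at slower speeds. If mice refused because they couldn't keep up, the fastest speed represents only your better runners and may understate a deficit. Report how many in each group completed it, since that is a result in itself. Fisher's exact test can compare those counts, though with little power.

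Then rerun the analysis on just the two slower speeds. If the conclusions agree, your main finding doesn't depend on the dropouts. If they differ, or only three or four mice in a group ran at the top speed, base your claims on the slower two and present the fastest descriptively. Don't fill gaps with group means.

Choose two or three primary measures before testing, because gait software produces dozens, and consider body length as a covariate if the groups differ in size. Plot each mouse as a line across speeds with the refusers highlighted, which quickly shows whether they were already unusual at a slower pace.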